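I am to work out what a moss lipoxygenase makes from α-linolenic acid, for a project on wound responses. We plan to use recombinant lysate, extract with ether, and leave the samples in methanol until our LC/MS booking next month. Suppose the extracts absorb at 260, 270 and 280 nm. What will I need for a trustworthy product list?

Those bands would indicate a conjugated triene, so I should look for methoxy compounds as well as diols. With the Fusarium enzyme FoxLOX and this substrate, extracts handled in methanol contain an equal pair of 9-methoxy-16-hydroxy trienes, probably because the solvent opens an epoxide. The pair is known only from that system, but I shouldn't presume that the moss products tolerate methanol. A month-old sample alone couldn't distinguish enzyme products from storage products.

I'll ask for some instrument time now and divide a new extract. One part gets immediate LC/MS, with methanol absent from workup and mobile phase. The rest goes into separate vials of methanol and dry acetonitrile, kept together and sampled after minutes and after several days. I'll watch m/z 323 in negative mode, calculated for the FoxLOX pair as free acids, along with any other new peaks.

If methoxy products emerge only in methanol, I'll list them as likely artifacts and give up that solvent. My starting remedy will be to run the incubations on the morning of the booking.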